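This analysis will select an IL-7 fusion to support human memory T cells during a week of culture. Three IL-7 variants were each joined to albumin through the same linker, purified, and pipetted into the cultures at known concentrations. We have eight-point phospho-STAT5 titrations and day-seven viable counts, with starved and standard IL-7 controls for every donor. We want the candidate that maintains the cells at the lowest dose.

Favoring a weak variant simply because these are fusions would misrank the candidates. Potency can reverse when cells continuously express a cytokine tethered to its own receptor. Here the partner is albumin and the protein is dosed in solution, so standard potency analysis applies.

We will fit four-parameter logistic curves for each donor and compare log EC50 values and plateaus within donors. We will advance the most potent candidate that reaches a full response, provided that its day-seven counts confirm survival comparable to standard IL-7 at the lowest dose.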